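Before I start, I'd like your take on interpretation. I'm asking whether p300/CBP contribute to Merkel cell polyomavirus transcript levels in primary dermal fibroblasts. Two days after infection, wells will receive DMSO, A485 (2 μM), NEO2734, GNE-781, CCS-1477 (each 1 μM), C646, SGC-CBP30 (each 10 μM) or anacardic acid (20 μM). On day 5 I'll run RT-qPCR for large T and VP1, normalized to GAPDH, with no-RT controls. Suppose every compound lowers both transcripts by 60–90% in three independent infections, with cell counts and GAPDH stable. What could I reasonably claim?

Your assay responds to amplifiable viral sequence relative to GAPDH, so I first considered what else could lower that ratio. Viral DNA can amplify alongside cDNA, but clean no-RT controls deal with that. Cell loss or a general collapse of transcription would have to be substantial to explain a 2.5- to 10-fold fall, and stable counts and raw GAPDH values after three days of treatment argue against both. Dosing on day 2 also makes an effect on initial entry unlikely.

Next, could you see this pattern if p300/CBP played no part? C646 and anacardic acid are promiscuous, NEO2734 also inhibits BET proteins, and SGC-CBP30 loses selectivity at 10 μM, so those alone would be weak evidence. However, A485 is a selective inhibitor of the acetyltransferase domain, while GNE-781 and CCS-1477 are chemically distinct from it and target the bromodomain. They would need a shared unrelated target, or separate off-target effects that all suppress the virus while sparing the cells. That is much less likely than their known common target.

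The remaining question is how the effect arises. Large T drives genome replication, so an initial fall in early transcription could reduce template numbers and then VP1. Altered host gene expression could also make the fibroblasts less permissive. These routes could account for a good share of the decrease over three days, but each is still a contribution of p300/CBP to transcript levels, which is what you asked.

You could reasonably claim that p300/CBP activity supports large T and VP1 transcript accumulation in infected primary dermal fibroblasts, based on concordant inhibition of two different domains. Lead with A485, GNE-781 and CCS-1477, and treat the others as supporting evidence. The experiment does not separate p300 from CBP or show direct action at the viral promoters. Viral genome copy numbers and chromatin immunoprecipitation would be the next steps if you wanted to pursue that mechanism.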